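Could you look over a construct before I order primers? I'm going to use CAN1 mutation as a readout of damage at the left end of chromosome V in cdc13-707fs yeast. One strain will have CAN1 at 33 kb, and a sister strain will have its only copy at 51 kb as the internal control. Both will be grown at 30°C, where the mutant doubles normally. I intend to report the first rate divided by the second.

Dividing by a locus a little further in is the usual approach, but your denominator lies inside the affected region. Even with normal doubling, this mutant exposes hypermutable single-stranded DNA out to about 70 kb. Expect about a fourfold increase at your control, which would shrink a roughly sevenfold effect to less than twofold.

Order primers for a site just beyond 90 kb as well, and make every construct in wild type too. Keep 51 kb as a point on the gradient. At 33 kb, link the sole ADE2 copy to CAN1, so you can exclude red colonies that have lost the arm.

Grow twelve or more colonies of each strain at 30°C. Plate dilutions on YPD and on arginine drop-out with 60 mg/L canavanine and 4 mg/L adenine, and incubate at 23°C. Convert mutant frequency f and colony cell number N into a rate using μ = f/ln(Nμ), and compare medians with 95% confidence intervals.

Report mutant over wild type at each site, and choose as your control the position where the two agree.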